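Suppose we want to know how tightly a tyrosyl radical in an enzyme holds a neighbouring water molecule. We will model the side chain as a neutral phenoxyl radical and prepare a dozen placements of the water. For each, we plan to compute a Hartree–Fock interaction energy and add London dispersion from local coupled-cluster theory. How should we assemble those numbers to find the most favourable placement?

These numbers come from two calculations, and the two need not share a determinant. Dispersion requires a restricted one. If you reuse its energy out of convenience, you have chosen your Hartree–Fock term without examining it, and that is where the references mainly differ.

So begin with unrestricted Hartree–Fock, UHF. Subtract both fragment energies from the complex's energy, all in the complex's basis, and add dispersion from quasi-restricted orbitals. UHF wins on average for halobenzene cations with water, and ties for small radicals and carbenes. For a neutral aromatic radical like ours, an advantage isn't established, so we have to test it.

Look at ⟨S²⟩ for phenoxyl and for the complex. Anything more than 0.2 from 0.75 is a warning, though no sharp boundary. On thin evidence, badly contaminated UHF can be the poorest choice. Even with clean values, compare unrestricted, restricted open-shell and quasi-restricted totals against converged CCSD(T) for one typical placement.

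We keep UHF if it is accurate enough, take a restricted reference if it is clearly nearer, and use full DLPNO-CCSD(T) if all three fail.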